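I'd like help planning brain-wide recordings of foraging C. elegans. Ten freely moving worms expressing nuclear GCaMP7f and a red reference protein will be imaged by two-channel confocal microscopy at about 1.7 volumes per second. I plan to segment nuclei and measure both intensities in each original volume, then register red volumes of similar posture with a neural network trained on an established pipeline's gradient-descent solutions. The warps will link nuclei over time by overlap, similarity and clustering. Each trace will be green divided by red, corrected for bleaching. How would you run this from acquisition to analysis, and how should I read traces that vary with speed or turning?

I start with what makes each number: green and red photons from a nucleus in an unwarped volume. Green responds to calcium, while both channels respond to focus, scattering and how well the mask fits.

Could the network add fluctuations that track movement? It never resamples the measured pixels, so it can alter a trace only by assigning the wrong nucleus or dropping a time point. To mimic behavioural tuning, those errors would have to recur at particular postures and survive clustering across many registrations. With similar postures paired, I expect scattered jumps and gaps instead, at rates close to those of the pipeline it learned from.

Optical motion artefacts are the other candidate. Division cancels shared brightness changes, but leaves some residue from channel misalignment, background and neighbouring nuclei. If there were no calcium signal at all, I would expect small, abrupt wobbles, often coinciding with changes in red. Active neurons should give considerably larger, smoother green changes lasting seconds.

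I would therefore run it as planned. Acquire both channels simultaneously without saturation, and record behaviour on the same clock. Align the channels, subtract background, segment in red and measure in the original volumes. Check the links on a withheld animal, including deep turns, and leave uncertain points missing. Then divide, fit a slow bleaching correction, and model each trace against signed velocity and head curvature, allowing for indicator lag. A few worms with nuclear GFP replacing GCaMP, processed identically, would set the artefact floor.

I would read speed or turning signals above that floor as real calcium activity related to behaviour, with reversal-linked rises in AVA as a useful check if it can be identified. They could reflect motor commands or sensory feedback, and nuclear calcium at 1.7 volumes per second will resolve events over seconds but rarely establish which came first.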